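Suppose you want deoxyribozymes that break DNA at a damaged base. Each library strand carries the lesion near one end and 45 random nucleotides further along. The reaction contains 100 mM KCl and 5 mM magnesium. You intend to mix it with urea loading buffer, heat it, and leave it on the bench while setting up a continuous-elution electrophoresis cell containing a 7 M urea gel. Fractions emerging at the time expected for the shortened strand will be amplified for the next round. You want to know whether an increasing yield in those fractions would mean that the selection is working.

**1. What, besides broken strands, could reach the early fractions?**

Intact strands could. Cations in a loading sample let some guanine-rich DNA fold within minutes of cooling, and the folded strands survive 7 M urea and migrate like shorter ones. About 25 to 50 mM sodium with 5 mM magnesium suffices, and potassium works too. An elution cell sorts by mobility just as a slab gel does, so the same risk should apply. Any folded strands you collect will be amplified and can come to dominate the pool. Neither a rising yield nor a need for metal ions proves catalysis.

**2. How should the samples be prepared?**

Set up the cell first. Add enough EDTA to chelate the magnesium, precipitate the DNA with ethanol, and rinse the pellet with 70% ethanol. Dissolve it in 7 M urea loading buffer without added salt, heat it at 90 °C for five minutes, and load at once. The fold may well be a quadruplex, but you would take these steps whatever its shape, since they remove the salt and the cooling time that let it form. Either precaution alone prevents the false band for individual sequences. With a pool of unknown sequences, use both.

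**3. How do you decide whether to run another round?**

Divide one reaction in two. Treat half as originally planned, and desalt, heat and immediately load the other half. Run them side by side on an analytical urea gel with size markers. If the fast band weakens in the desalted half while the full-length band strengthens, that points to folding. Also put a different label on each side of the lesion and check that two fragments of the expected sizes appear.

If intact strands explain the signal, set that pool aside and try again from an early round with the new preparation. If both fragments are present, carry on, desalting and loading immediately every time.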